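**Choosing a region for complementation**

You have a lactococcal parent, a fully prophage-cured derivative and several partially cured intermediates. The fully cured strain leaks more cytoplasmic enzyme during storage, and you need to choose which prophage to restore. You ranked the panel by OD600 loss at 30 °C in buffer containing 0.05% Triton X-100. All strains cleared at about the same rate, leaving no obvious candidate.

**Possible cause.** Triton permeabilizes every strain's membrane and may have removed the distinction you need to map. More replicates would not restore it. Leaving detergent out at 30 °C often yields too little lysis for ranking.

**Remedy.** First find a condition that separates the parent from the fully cured strain. Prepare at least three independent cultures of each, washed in 50 mM potassium phosphate, pH 7.0. Test them with and without Triton at both 30 °C and 37 °C. Plain buffer at 37 °C is the priority, so sacrifice extras such as heat-killed controls before the warm pair.

Record OD600 at 15-minute intervals and convert blank-corrected values to percentage lysis with 100 × (1 − ODt/OD0). If a gap exceeds culture variation and recurs another day, run the intermediates under that condition. Your candidate is the prophage consistently missing from those that behave like the fully cured strain.

**Verification.** Restore that element, because curing can introduce unrelated mutations. Recheck storage leakage too, since evidence for this approach is narrow and warm buffer may not reproduce storage behaviour.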